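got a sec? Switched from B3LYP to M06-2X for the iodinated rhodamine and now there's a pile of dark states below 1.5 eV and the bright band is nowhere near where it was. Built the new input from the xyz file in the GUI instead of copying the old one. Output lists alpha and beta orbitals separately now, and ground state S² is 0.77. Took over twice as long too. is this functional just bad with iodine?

The functional is almost certainly not the problem: it looks like you calculated the neutral radical. An S² of 0.77 means a doublet (ideally 0.75), so the electron count is odd. An xyz file carries no charge, and the GUI probably made your rhodamine cation neutral. The unpaired electron explains the low dark states and shifted band, while the unrestricted calculation explains the separate orbitals and longer run.

1. Compare the charge, multiplicity and electron count in the two outputs. I'd expect +1 and singlet in the old one, and 0 and doublet in the new. If the charges match, look for a missing or added hydrogen.
2. Copy the old input and change only the functional. That also preserves the iodine basis, core potential and solvent, which the xyz doesn't carry either.
3. Start from a fresh orbital guess, and go back to the B3LYP geometry if you reoptimized the radical. Use a fine integration grid (UltraFine in Gaussian), since M06-2X is grid sensitive.
4. Confirm that the job is restricted and has the old electron count before letting it run on.

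The pile of dark states should disappear. Expect the bright band fairly near the B3LYP one, probably a little bluer. Both will likely sit a few tenths of an eV above experiment, which is normal for rhodamines in TD-DFT.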